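A hasty reader takes a faint line on a rapid test strip to mean too little detector antibody. When the same antibody both labels and captures the target, though, extra detector can weaken the line. It probably covers the sites needed for capture before the target gets there.

Similarly, adding uncertain predictions to a peptide database can cost correct identifications. Each mass spectrum gets one best match, and a wrong variant of equal mass can win it. Both problems involve a place that holds only one occupant.

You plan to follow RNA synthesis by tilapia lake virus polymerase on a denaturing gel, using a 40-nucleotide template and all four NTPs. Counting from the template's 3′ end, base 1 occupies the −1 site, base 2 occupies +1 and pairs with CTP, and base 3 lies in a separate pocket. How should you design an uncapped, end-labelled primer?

Notice that the primer must start at a site that another ingredient can also fill. Wherever occupancy is exclusive, a stronger rival makes the intended user look ineffective.

| Role | Strip | Search | Polymerase |
|---|---|---|---|
| Limited place | Target's binding sites | Spectrum | +1 site |
| Intended user | Capture antibody | True peptide | Primer |
| Rival | Detector | Wrong variant | Probably CTP |

A third match looks stabilising, but reaches for a sequestered base. That primer works weakly with ATP and UTP and fails once CTP is included, so you would underestimate the enzyme. You can cut back detector or filter a database, but you need CTP for copying.

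Design for the template's seating, therefore, and not for the strongest duplex:

- Match only bases 1 and 2, ending opposite +1.
- Test without CTP, then with it, then with all four NTPs. A partial mix cannot validate a primer.
- Include a no-primer lane, but expect a blank even if CTP binds.
- Confirm enzyme activity with a dinucleotide complementary to bases 1 and 2.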